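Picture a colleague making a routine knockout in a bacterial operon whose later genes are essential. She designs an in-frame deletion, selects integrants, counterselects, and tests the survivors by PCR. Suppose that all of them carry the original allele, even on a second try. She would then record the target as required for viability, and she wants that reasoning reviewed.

Her result would not establish essentiality. Dispensable genes in this position can resist in-frame deletion while accepting a co-oriented resistance cassette. The support is informal experience with one Pseudomonas aeruginosa gene, lbcA, but she should allow for it in her operon.

She should resolve in-frame and co-oriented cassette integrants in parallel, without the antibiotic, and test about 50 segregants each by PCR. An in-frame mutant is usable once downstream expression is checked. If none appears, she should try the retained cassette first, complementing with the target alone before assigning any phenotype.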